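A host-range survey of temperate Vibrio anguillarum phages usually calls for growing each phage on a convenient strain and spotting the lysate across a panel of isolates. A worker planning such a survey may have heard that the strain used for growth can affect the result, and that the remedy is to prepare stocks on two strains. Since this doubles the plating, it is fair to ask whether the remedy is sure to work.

Testing two stocks does uncover range that one stock misses, but it will not broaden every phage. In these phages, a change of propagation host can widen the spot-test range severalfold. Some stocks nevertheless remain narrow, and the gain may hinge on which two strains are chosen. Sequence data cannot settle the matter beforehand, because CsCl-purified stocks with identical genomes can differ even when their hosts share the same annotated restriction-modification systems.

Plaque-purify each phage and amplify it separately on at least two hosts. Bring the stocks to one titre between 10^8 and 10^9 PFU/mL, place 10 μL on triplicate lawns of every isolate, and score the zones as clear, turbid or absent. Include serial dilutions and a lysate of each uninfected host. A zone that never dilutes into plaques demonstrates only inhibition, and one that the uninfected lysate also produces cannot be assigned to the phage on that evidence.

For this survey, accept the extra plating and report one range per stock, each labelled with its propagation host.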